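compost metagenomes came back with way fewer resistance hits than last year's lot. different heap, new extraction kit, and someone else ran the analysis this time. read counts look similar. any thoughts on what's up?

My first suspect is the analysis, since a different database, stricter cutoffs or searching contigs instead of reads can slash hit counts. Run both years' raw reads through one pipeline with the same database version, and normalise to 16S or genome equivalents. If the gap closes, that was it.

If it persists, the heap may really differ, as less manure or hotter, longer composting often means fewer resistance genes. The kit could also be responsible, particularly if lysis is gentler. A drop in Actinobacteria and spore formers would hint at that, though heaps vary in those too.

To separate the two, extract the same compost with both kits in triplicate, alongside a mock community, then sequence or run qPCR for 16S, sul1 and tet(M). If the old kit's gone, try the new one on any frozen material from last year.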